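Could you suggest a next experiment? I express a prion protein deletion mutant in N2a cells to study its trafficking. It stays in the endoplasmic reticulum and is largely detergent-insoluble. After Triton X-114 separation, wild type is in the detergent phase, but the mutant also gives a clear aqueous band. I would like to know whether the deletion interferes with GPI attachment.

Most people would add phospholipase (PIPLC) to native lysate, but aggregates can stay aqueous despite being anchored, probably through lipid burial.

Instead, give the whole lysate 45 minutes in 3 M guanidine hydrochloride before separating. Dilute about sixfold with Triton X-114 buffer, but withhold the enzyme, since 0.5 M guanidine can still prevent cleavage. Separate at 37°C, remove all the aqueous phase, and dilute the detergent phase twelvefold. Incubate with and without PIPLC, then repartition. Enzyme-dependent loss from detergent is qualitative evidence of anchoring. These are starting conditions, so verify cleavage of an endogenous anchored protein.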